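A pharmacologist using a biosensor for the signalling protein Gs naturally assumes that the whole response belongs to Gs. The sensors Nb37 and KB1691, however, also respond to activation of its relatives Gq/11, by a route not yet known. A receptor that stimulates both families has its Gs activity overstated.

An ecologist makes the same assumption about primers for the diatom Pseudo-nitzschia. In Arctic water they also amplify a cold-water diatom from another genus. Because this intruder varies from place to place, it can create an apparent ecological trend among the intended species.

Each tool detects more than it was certified for, and the excess differs between samples. The following case can be worked in that light.

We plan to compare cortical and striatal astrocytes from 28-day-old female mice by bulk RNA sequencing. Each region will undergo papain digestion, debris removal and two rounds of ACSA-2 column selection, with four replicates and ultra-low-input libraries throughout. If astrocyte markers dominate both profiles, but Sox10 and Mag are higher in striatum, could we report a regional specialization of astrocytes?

The beads are the detector here, and the two regions are the different receptors or waters. Selection from juvenile forebrain can yield only some 60% astrocytes, alongside a third O4-positive oligodendroglia, probably because some of these carry the ACSA-2 antigen. Whichever region contributes more of them will seem to have astrocytes richer in Sox10 and Mag. Dominant astrocyte markers identify only the majority, and a second column is unlikely to shed cells that have bound beads. The claim would be unsupported.

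An unwanted peak can be set aside afterwards, but mixed RNA is best prevented. Treat each suspension with anti-O4 beads for 15 minutes in the cold, wash, and keep what passes through a magnetic column. Apply ACSA-2 beads to that fraction only. Reasonable planning figures, though thinly supported, are 85% astrocytes and 6% O4-positive cells. Measure the O4-positive share separately for cortex and striatum. Myelin genes can still rank highly after depletion, so locate them within astrocytes by in situ hybridization before calling them a regional trait.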